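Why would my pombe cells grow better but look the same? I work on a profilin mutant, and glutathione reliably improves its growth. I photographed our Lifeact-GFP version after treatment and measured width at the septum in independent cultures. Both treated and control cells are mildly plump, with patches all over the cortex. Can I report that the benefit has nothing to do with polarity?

Those widths come from cells whose actin is being altered by Lifeact as well as by the mutation. The probe can partly fix shape even while patches remain scattered, concealing a treatment response. Evidence is thin, so check directly. Stain mutant and wild type with calcofluor, with and without Lifeact and glutathione, and compare untreated-minus-treated widths. Use untagged results if the baseline or response differs. Also try deleting a glutathione-degrading enzyme, keeping an untreated deletion control. That can expose rescue: stronger benefit favors intact glutathione, while needing more favors nutrition.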